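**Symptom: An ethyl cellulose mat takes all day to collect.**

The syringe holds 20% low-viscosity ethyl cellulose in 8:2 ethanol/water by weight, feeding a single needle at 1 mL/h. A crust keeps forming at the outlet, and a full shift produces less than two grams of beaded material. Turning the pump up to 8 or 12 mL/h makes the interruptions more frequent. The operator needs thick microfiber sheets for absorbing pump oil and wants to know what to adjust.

**Remedy:** Test much faster feeds, up to 100–150 mL/h. This solution spins worse near 10 mL/h and then recovers, so backing off at the first instability can cost about a hundredfold in output. Rapid flow probably renews the liquid before it crusts, and ethanol loss may precipitate the polymer before it lands. You need no sheath liquid.

1. Put the rig in a fume hood and ground the collector, because ethanol release will be heavy. Confirm that the pump can handle the back pressure, which may stall it above 150 mL/h.
2. Point a 22 G needle downward, since horizontal spinning can cause clumping at middle rates. Apply 15 kV over 20 cm, near 25 °C and 40% humidity.
3. Run 1, 10, 30, 60, 100, and 150 mL/h. Finish the series even if jetting is still intermittent at 30 and 60 mL/h.
4. Watch the jet at the top two settings. The cone should retreat inside the needle and feed a broad, steady jet. Do not stop because the cone has disappeared.
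5. Collect for ten minutes per setting, vacuum-dry, and weigh. Calculate yield as dry mass divided by (feed rate × time × polymer mass per solution volume). Expect to lose about half to the walls at 30 mL/h and about a fifth at 150 mL/h.
6. Examine beads and diameters by electron microscopy, and cut fibers frozen in liquid nitrogen to see their interiors. The fastest feed should give porous, bead-free fibers roughly 6 μm wide, more uniform than slow-spun ones.
7. Adopt the highest rate that repeatedly produces a steady jet and separate fibers without beads.

**Limits:** The mats take up more oil but are weaker, and this remedy will not give nanofibers or solid fibers. The settings rest on one formulation and apparatus, so repeat the series whenever the grade, solvent, or polymer changes.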